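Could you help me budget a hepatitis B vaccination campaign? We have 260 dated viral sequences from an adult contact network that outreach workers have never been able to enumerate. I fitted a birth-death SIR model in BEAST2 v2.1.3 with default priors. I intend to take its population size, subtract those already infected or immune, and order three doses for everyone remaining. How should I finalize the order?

Check the population size before buying. That setup can inflate it about fivefold and shrink per-pair transmission about tenfold, even after convergence. Re-estimate both by approximate Bayesian computation: simulate trees under proposed parameters, score them against your dated tree with a tree-shape kernel, and favor proposals with higher average similarity. This usually recovers both better, while BEAST2 stays better for removal and sampling rates. Support is thin and laboratories disagree, so try both pipelines on realistic simulated alignments, then calculate doses from whichever recovers the known population size.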